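Fluorescent dextran is meant to report how fast cultured fly cells take in fluid. However, they start expelling it within minutes. The actin drug Latrunculin A slows both movements, so during a long labelling period treated cells catch up with untreated ones, despite taking in much less. Any treatment that touches the way out can make contents a poor guide to entry.

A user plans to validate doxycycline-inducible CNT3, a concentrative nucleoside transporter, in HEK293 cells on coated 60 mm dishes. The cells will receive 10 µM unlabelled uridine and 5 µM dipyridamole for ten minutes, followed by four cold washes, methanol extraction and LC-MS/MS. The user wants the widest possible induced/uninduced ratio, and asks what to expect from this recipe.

This recipe also counts what remains inside after adding a drug that affects traffic in both directions. Where departure is slowed, contents can stay high even though less comes in. Dipyridamole corresponds to the actin drug, since it blocks the two-way carriers ENT1 and ENT2. Unlike dextran, however, uridine is already present in cells, and our instrument counts that too. Retention may therefore lift the control, although this mechanism has not been tested, and a sound cell line would look mediocre.

Expect a ratio near ten, about half what you would get with no inhibitor. The induced signal doubles, but the uninduced signal rises almost fourfold. We recommend starting with 50 nM nitrobenzylthioinosine (NBMPR), which blocks ENT1 and leaves controls low. Before booking a full series, compare NBMPR, dipyridamole and no inhibitor, giving each its own uridine-free blanks. Keep whichever gives the best ratio, and repeat the comparison for every new substrate. With gemcitabine, dipyridamole comes out best.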